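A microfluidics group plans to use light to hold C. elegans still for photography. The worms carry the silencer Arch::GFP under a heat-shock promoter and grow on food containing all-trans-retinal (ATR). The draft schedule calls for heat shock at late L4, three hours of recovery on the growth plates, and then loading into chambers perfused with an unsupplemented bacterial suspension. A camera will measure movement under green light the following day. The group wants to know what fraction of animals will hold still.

**Question 1. What should the group expect from this schedule?**

Essentially none of the animals will be paralyzed. Loading the chip ends ATR feeding at a time when little Arch has accumulated. Free ATR apparently becomes inadequate within about 6 hours, but Arch activity takes about 12 hours after induction to develop fully. It is tempting to expect a partial response from days of earlier feeding, yet what counts is whether feeding overlaps with accumulated protein. Fluorescence will give no warning, because Arch::GFP glows with or without ATR.

**Question 2. What schedule would work?**

1. Prepare plates with bacteria containing 500 µM ATR.
2. Heat shock late L4 larvae for 30 minutes at 37°C.
3. Keep them on the ATR plates, in darkness at 20°C, for 24 hours. This is the decisive change.
4. Load the chip and image promptly. Bound ATR keeps Arch working for at least a day without more, although responses largely fade by three days after induction. Loading between 3 and 24 hours requires a pilot.
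5. Measure the 550 nm power reaching the chambers, divide by the illuminated area, and try a range of intensities. Roughly 2–5 mW/mm² should stop half the animals, and 11–16 mW/mm² nearly all.

**Question 3. How could they distinguish a feeding problem from a faulty device?**

They should test continuously supplemented and never-supplemented worms alongside their own. If the continuously fed animals stop in the chip, the optics are adequate. Fluorescent nonresponders should then receive ATR for at least 3 hours, starting about 24 hours after induction. That is enough to load existing Arch, so a response on retesting implicates the cofactor.

The timings are approximate and come from limited behavioral evidence, without direct ATR measurements. The group should recheck them if the stage, temperature, dose or opsin changes, and remember that continued movement does not exclude weak silencing.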